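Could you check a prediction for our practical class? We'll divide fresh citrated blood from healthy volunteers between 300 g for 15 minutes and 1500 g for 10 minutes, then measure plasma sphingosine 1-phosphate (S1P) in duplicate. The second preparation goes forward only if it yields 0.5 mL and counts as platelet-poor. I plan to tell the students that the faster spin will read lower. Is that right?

Your prediction relies on more force giving better separation, which can fail when a process is taken past its optimum and side effects take over. For S1P, spinning citrated blood at 2000 g or more for 20 minutes can nudge readings back up, possibly through release from compressed erythrocytes. That finding varies among labs, and anyone using such spins should check it in paired samples.

Your faster spin, though, is within the moderate range of 1000–2000 g for 10 minutes, and your acceptance rule ensures that it has removed most platelets. The 300 g tube will remain rich in platelets and the S1P they store.

Run the class as planned, and tell the students to expect much lower S1P after 1500 g.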